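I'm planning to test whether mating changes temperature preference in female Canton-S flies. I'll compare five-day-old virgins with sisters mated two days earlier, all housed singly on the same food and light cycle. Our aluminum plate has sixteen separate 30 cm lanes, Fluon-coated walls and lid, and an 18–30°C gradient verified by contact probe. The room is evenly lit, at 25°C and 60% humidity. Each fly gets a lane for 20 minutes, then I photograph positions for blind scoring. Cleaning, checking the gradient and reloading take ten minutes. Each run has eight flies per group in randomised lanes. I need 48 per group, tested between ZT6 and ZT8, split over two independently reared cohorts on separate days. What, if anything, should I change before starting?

Your schedule is the first thing to add up. Each run takes thirty minutes including turnaround and tests eight flies per group. Forty-eight per group means six runs, or three on each day, so you need ninety minutes of your two-hour window. That leaves room for one repeat.

A gradient assay assumes that flies feel the temperature you measured and can move freely through it. Coating the walls and lid should keep them on the aluminum, where you placed the probe. Cold can trap flies by slowing them, but at 18°C they should still walk well, and twenty minutes allows many crossings of a 30 cm lane.

Condensation could make the cool end attractive or sticky. However, air at 25°C and 60% humidity has a dew point near 17°C, so your plate should stay dry, if narrowly. Relative humidity will still vary along the lane, as it ordinarily does on such plates. Both groups face that same gradient, and it does not undermine the comparison you are making.

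Mated females might respond differently to companions or laying sites, but separate lanes without food largely remove those influences. Matched ages, single housing, even lighting and a fixed testing window cover the other obvious differences. Because every run contains both groups in randomised lanes, modest drift should not favour either. One photograph gives a noisy reading of each fly, but they are separate individuals, and 48 per group is reasonable for a moderate shift, though a subtle one could escape you.

I would start with the design as it stands, comparing groups within runs. Keep the home vials for a few days to confirm that mated females produced larvae and virgins did not, and glance at the cold end for moisture during your existing gradient check. I am confident this is a fair test, whichever way the preference turns out.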